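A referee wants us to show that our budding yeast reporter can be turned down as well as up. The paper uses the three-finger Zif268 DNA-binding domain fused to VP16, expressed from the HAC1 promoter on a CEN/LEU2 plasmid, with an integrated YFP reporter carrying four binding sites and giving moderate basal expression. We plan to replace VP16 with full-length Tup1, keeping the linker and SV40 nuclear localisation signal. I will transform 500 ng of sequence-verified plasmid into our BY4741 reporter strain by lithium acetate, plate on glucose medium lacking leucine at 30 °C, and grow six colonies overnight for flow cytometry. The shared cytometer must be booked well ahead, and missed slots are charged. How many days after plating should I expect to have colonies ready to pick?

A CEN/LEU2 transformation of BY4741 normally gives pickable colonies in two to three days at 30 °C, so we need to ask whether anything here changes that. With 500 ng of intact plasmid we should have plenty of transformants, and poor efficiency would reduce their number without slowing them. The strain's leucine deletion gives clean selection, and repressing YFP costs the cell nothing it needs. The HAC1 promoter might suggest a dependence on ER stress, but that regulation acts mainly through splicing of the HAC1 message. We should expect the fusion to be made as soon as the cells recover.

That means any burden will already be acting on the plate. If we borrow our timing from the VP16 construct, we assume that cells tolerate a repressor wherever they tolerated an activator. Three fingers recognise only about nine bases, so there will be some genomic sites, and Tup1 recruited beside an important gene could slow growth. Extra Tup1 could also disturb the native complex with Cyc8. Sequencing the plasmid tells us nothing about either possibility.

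Our usual timing therefore rests on an assumption that we have not tested. Every transformant makes the same fusion, so if it is harmful, more DNA or more plates will not rescue us. The design alone cannot tell us whether the cost will be negligible or severe.

Here we have to rely on limited experimental evidence about this particular pairing. Yeast expressing Zif268 fused to Tup1 at this level grow so poorly that a week or more can pass without pickable colonies. Tup1 carried by TetR allows normal growth, which makes the zinc finger's genomic binding the main suspect without proving it. Any large colony on our plate might simply have lost expression, and would mislead us about the reporter.

We should expect no usable colonies within a week and make no booking for this plasmid. Let us answer the referee with a TetR fusion to Tup1, expressed from the same HAC1 promoter, and a version of our reporter carrying four tet operators, explaining why we changed the binding domain. Those transformants should be ready in two to three days. We can compare their size with empty vector colonies, store them in the fridge and then reserve the cytometer, starting our six cultures the evening before the slot.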